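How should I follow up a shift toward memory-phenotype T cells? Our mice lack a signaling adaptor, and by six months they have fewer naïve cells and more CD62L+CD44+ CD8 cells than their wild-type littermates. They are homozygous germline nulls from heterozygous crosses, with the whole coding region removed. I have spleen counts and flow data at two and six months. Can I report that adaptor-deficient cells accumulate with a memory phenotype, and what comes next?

T cells that divide to fill a depleted compartment become CD44-high, so a tiny minority with a competitive advantage can end up supplying most of the memory-phenotype pool. In CD4-Cre knockouts, that minority can be cells that escaped deletion, which is why their sorted subsets need genotyping before interpretation. Your mice, however, inherited two null alleles. There was no recombination step to escape, and every T cell is mutant. You can attribute the phenotype to adaptor-deficient cells and proceed normally.

1. Calculate absolute numbers of naïve, CD62L+CD44+, and CD62L−CD44+ cells in both lineages, using age-matched and sex-matched littermates. Losing naïve cells raises the CD44-high percentage by itself, so say "accumulate" only if numbers rise.
2. Stain for CD122, CD49d, and Eomes. CD8 cells with high CD122 and Eomes and low CD49d fit a virtual memory phenotype, whereas high CD49d suggests antigen experience.
3. Examine the thymus in young mice for reduced production of mature cells and for CD8 cells that already look like memory cells.
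4. Give BrdU for 14 days and follow a 60-day chase. Labeling and subsequent decay help distinguish reduced production from poor persistence, although further division also dilutes the label.
5. Transfer dye-labeled naïve mutant and control cells into Rag-deficient hosts. Check homing on day 2 and division on days 4 to 7 to learn whether the mutants can expand in response to lymphopenia.
6. Make mixed bone marrow chimeras with congenically marked wild-type marrow. The adaptor is missing from every tissue in your mice, so this tests whether the shift is intrinsic to the T cells and persists in a full compartment.

If the counts hold, your proposed statement is sound. The remaining experiments address whether it reflects altered differentiation, homeostatic expansion, or the cells' surroundings.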